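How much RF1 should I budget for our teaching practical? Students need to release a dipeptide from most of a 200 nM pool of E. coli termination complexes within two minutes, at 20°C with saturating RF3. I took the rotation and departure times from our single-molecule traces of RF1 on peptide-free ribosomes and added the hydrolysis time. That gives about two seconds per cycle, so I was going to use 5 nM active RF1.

Budget at least ten times more. Every fresh complex holds RF1 through a slow activation step before rotating. Your rebinding traces skip it, hydrolysis does not account for it, and extra RF3 will not shorten it. Plan on 25 to 30 s per cycle.

The required RF1 is roughly substrate × cycle time ÷ time available, so 200 nM × 30 s ÷ 120 s gives 50 nM, before any safety margin.

Before class, measure the cycle on excess fresh complexes as active RF1 divided by the initial release rate. Alternatively, work at 30°C, where activation takes under a second.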